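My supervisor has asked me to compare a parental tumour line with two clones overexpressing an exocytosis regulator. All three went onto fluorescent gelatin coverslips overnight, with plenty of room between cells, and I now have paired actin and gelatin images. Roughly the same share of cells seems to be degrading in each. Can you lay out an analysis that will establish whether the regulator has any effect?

Above all, split the degradation spots into those under cells and those away from cells, and express the latter per unit of cell-free area. Secreted vesicles can carry protease onto open gelatin, and this activity may shift greatly even when the share of degrading cells stays put. An under-cell analysis cannot see that shift, and a combined figure waters it down.

To make the split, threshold the actin image and fill the gaps within each cell. Field area minus this mask gives your cell-free area. Mark spots without knowing the sample identity, then sort them by the mask. Coincidence with an actin punctum supports calling an underlying spot an invadopodium. If you use a macro, calibrate one threshold and size limit on manual counts and make sure the smallest spots survive.

Report outside spots ÷ cell-free area alongside underlying spots ÷ degrading cells and 100 × cells with underlying spots ÷ all cells. Switch to degraded area per compartment wherever spots coalesce. You need three or more independent experiments, all sparse and matched for density and duration, because the outside figure ignores how many cells contributed.

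Your background should come from a coverslip incubated without cells, as apparently unused parts of a seeded one may have been digested. Should outside spots fail to exceed it, rely on the under-cell figures.

Next, ask whether the cells simply walked further. Follow them live on the same gelatin, perhaps every 10 minutes over 16 hours. A fibronectin motility assay could give a different answer. If the spottier line is no quicker, travel is a poor explanation, although it might still make more holes along each path.

Reserve the word secretion until you have zymograms and blots of serum-free conditioned medium loaded by cell count, and have found the protease with CD63 at distant spots and in pelleted vesicles. Then deplete it and remeasure all three quantities. Few lines have been examined this way, so let these checks decide for yours.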